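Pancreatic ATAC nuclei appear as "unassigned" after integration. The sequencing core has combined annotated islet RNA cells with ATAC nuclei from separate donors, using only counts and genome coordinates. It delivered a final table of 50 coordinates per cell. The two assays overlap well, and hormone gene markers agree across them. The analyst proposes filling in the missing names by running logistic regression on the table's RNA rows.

Proceed with the regression. RNA-label classifiers can impair transfer when their loss helps train the encoder and so reshapes the joint space. Here the coordinates are already fixed in a table, so fitting a classifier cannot disturb the alignment.

Fit a regularized multinomial model to the RNA rows, choosing the penalty by cross-validation across donors. Apply it to the ATAC rows with the same scaling. Check marker accessibility in each predicted type, and leave ambiguous nuclei unnamed. The integration does not need repeating.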